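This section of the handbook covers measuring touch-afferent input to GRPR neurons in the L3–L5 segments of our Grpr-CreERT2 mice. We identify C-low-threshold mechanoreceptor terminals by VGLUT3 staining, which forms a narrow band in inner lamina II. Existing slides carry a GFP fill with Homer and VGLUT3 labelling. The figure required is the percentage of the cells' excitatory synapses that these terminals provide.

Many excitatory synapses on GRPR neurons stain too weakly for Homer to be counted, although surrounding synapses stain well and Homer1 mRNA is undiminished. New tissue is therefore needed.

1. Co-inject AAV9-hSyn-flex-PSD95-tagRFP (5 × 10⁹ genome copies) and AAV8-CAG-flex-GFP (2.6 × 10⁸) in 300 nl. The tagged PSD95 reveals sites that Homer misses.
2. Administer tamoxifen on day four or five to activate Cre, and perfuse with 4% formaldehyde near day 18.
3. Stain for GFP and VGLUT3, keeping red clear for the tag, and collect 63×/1.4 stacks.
4. Conceal VGLUT3 to avoid bias. On doubly labelled dendrites, pick one red punctum per 3 µm grid square by a fixed rule, taking at least 100 in each of several regions per mouse.
5. Find the percentage touching VGLUT3 boutons. For band-only samples, multiply by the band's share of all the cells' puncta, because dendrites extend beyond it.
6. Check that most spines are tagged, puncta face glutamatergic boutons and spine density resembles GFP-only controls, since the tag could miss or alter synapses.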